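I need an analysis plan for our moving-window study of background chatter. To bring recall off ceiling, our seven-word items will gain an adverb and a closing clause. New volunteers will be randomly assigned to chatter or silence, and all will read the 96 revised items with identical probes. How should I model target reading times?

We are enlarging the whole while timing one part, and people may pace the parts by the size of the whole. In this task, longer sentences can make unchanged words about 25% faster despite harder recall, perhaps because the masks reveal what lies ahead.

To masquerade as an effect of chatter, though, length would have to differ between the conditions, as it would if my silent baseline came from the seven-word items. Both groups read the revised ones, so length is already matched.

The ordinary analysis will do. I'll fit log reading time on sound condition, standardized trial and their interaction, with participant and item intercepts and supported random slopes, and report the chatter effect without any adjustment for sentence length.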